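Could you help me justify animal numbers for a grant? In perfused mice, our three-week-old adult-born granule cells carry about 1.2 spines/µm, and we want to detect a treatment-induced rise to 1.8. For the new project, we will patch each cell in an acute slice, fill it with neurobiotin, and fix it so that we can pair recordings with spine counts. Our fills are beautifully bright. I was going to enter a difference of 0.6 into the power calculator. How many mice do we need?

Plan for a difference near 0.34 spines/µm. Young granule cells filled in slices can show roughly proportional density reductions despite bright labeling. Multiplying both means by 0.56 gives 0.67 and 1.01, preserving the ratio but shrinking the gap. For 80% power at two-sided 5% significance, mice per group ≈ 16 × (SD/0.34)², using the between-mouse SD for filled cells. At unchanged SD, that roughly triples your numbers. The factor rests on thin evidence, so try 0.4 to 0.75, then replace it with filled density divided by perfused density from a pilot matched for age and layer.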